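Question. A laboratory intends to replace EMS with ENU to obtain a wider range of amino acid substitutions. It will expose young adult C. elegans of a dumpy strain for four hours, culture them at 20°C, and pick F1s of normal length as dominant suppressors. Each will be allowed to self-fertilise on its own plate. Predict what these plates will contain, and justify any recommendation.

Model answer. A simple Mendelian prediction assumes that each selected individual has one genotype throughout. That is doubtful when it comes from a gamete damaged shortly before fertilisation. An alkylated base can pair correctly for several replications before templating an error, and a mutation that first appears in a multicellular embryo is confined to one cell's descendants.

Here, body length reports on somatic tissue, whereas the plate reports on the germline. True heterozygotes should give about three-quarters normal-length progeny, but animals suppressed only in the soma will give entirely dumpy broods. Counting F1s would then overstate the number of alleles recovered. With EMS, most candidates from treated adults do fail to transmit, probably through such mosaicism. ENU makes a different mixture of lesions, so many wholly dumpy plates are a reasonable suspicion, but their proportion cannot be predicted.

The laboratory should test the rule that applies to EMS: when picking dominant mutants in the F1, treat larvae at about L2, while the parental germline still has many divisions to make. It should synchronise by bleaching and overnight starvation, time the first molt in this strain, and expose equal numbers of L2s and adults. After scoring every candidate's F2, it should choose the stage yielding more independent, transmitting lines per parent, whichever gives more initial hits.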